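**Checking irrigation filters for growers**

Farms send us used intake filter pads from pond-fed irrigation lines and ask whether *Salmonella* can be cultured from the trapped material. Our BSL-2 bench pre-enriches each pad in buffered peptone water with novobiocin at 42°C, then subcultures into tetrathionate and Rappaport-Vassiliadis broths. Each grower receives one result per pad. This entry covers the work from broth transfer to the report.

1. When inoculating the broths, also streak a loopful of pre-enrichment straight onto XLT-4. *Salmonella* from surface water can fail in both broths yet grow on this plate, so broths alone could wrongly reassure a grower.
2. Refrigerate the remaining culture until the report is signed, since an omitted streak cannot be made up after disposal.
3. Plate both broths as usual. The direct streak has not been shown to replace them.
4. Examine all plates after 24 and 48 hours at 37°C. Purify up to three suspect colonies for agglutination or PCR, because other pond bacteria can look similar.
5. Report a detection if any plate gives a confirmed isolate. Two negative broths support "not detected" only when the direct plate is also negative.
6. Log the successful routes, and note any overgrown plates. The benefit is unproven for filter pads, so check each month what fraction of positive pads both broths missed. Our control strain cannot answer this, because healthy cells may tolerate conditions that pond-stressed cells do not.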